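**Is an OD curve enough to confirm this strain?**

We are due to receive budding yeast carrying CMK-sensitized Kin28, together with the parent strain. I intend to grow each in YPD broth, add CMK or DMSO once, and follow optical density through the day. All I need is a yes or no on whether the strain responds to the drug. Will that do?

**Best answer:** Yes, run the curve as you describe.

The worry with broth is that CMK inhibition wears off there. Phosphorylation goes down within a quarter of an hour, then rebounds at least partway in roughly one cell cycle. That spoils late blots. In hands-on experience it also goes with continued growth of sensitized Bur1 cells, which is why people test those on drug-containing agar.

Your kinase is Kin28, however, and your readout is growth. People who work with these cells find that they arrest in liquid even though phosphorylation comes back, so the rebound does not hide the response you are scoring.

Split each growing culture in two at the same starting density. Give one half 20 µM CMK and the other an equal volume of DMSO. Experience with this drug varies from lab to lab, so let the parent cultures serve as the check on your own strain. If only the sensitized strain arrests, and only in CMK, record it as responsive.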